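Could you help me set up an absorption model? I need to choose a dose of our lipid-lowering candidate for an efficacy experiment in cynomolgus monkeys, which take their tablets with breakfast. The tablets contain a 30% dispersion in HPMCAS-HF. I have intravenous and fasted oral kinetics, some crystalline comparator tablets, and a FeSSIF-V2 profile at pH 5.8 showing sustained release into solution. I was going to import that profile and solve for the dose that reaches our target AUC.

Hold off on solving for dose, because that input could make the model too optimistic. Your animals' fed intestinal pH may be anywhere from about 5 to 6. Near 5, HF scarcely dissolves, and the drug may crystallize while it waits.

First, repeat dissolution on both tablet types in FeSSIF-V2 adjusted to 5.0, 5.5, 5.8 and 6.0, alongside FaSSIF. Use triplicates, 75 rpm, five hours and a load of at least twice each medium's measured crystalline solubility. Add a separate gastric-to-intestinal transfer, and take diffraction patterns of the solids.

Next, calculate concentration over crystalline solubility. Values stuck around one at 5.0–5.5, with a comparator indifferent to pH, mean breakfast could cut exposure and greatly delay it. Crystals make that more credible.

Then simulate each pH as its own scenario, without letting crystallized drug regain amorphous solubility downstream. These scenarios only show risk, since the link to animal exposure is poorly established. Fix the dose after a fed/fasted crossover of both tablets, sampled for 48 hours with several draws between hours 8 and 24.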